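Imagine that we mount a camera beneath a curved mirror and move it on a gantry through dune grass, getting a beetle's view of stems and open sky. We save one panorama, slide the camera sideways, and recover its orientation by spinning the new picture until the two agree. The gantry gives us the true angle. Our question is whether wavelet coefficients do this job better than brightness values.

You might run both and admire the gap. But how much of that gap could you close without any wavelets? In simulated tussock country, with a level, clear view at one degree per pixel, you can close all of it. Turn the sky black, and brightness values climb from near the bottom to tie with edges and overtake wavelets.

Our dunes have real sky, so we choose the wavelets' opponent with a short check. First, we mask the sky and look at what we've actually selected. Next, we take a few dozen pictures at known angles, far enough from the saved position that some matches go wrong. We try them untouched, with the sky at zero, and with the sky at the terrain's average brightness, always doing the same to the saved picture. Whichever fails least becomes the opponent.

We report the untouched and adjusted results together. Then, holding resolution, tilt and obstruction equal, we give wavelets the credit only where they defeat that opponent.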